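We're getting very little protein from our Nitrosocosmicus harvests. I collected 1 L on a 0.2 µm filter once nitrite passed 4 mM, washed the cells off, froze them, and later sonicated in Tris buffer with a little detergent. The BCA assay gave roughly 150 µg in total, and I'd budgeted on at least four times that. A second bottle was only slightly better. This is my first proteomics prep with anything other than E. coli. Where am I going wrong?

Incomplete lysis is my first suspect. Nitrosocosmicus forms tough clumps embedded in extracellular material, and sonication that opens E. coli can leave much of it intact. A close second is cells staying on the filter, or on the bottle walls. Your 600 µg target is reasonable for a litre at that nitrite level.

Next time, scrape or swirl down any wall growth, filter onto polycarbonate, rinse with a little buffer and freeze the whole membrane. Cut it into a tube with 0.1 mm zirconia or glass beads and 0.5 to 1 mL of 2 to 4% SDS in 50 to 100 mM Tris, pH 8. Heat at 95 °C for 10 minutes, then beat for four to six 30 to 45 second rounds at about 6 m/s, cooling briefly in between. Spin at 16,000 × g for 10 minutes at room temperature, keep the supernatant and extract the debris again. If you have no bead beater, use hot SDS followed by probe sonication, or grind under liquid nitrogen.

You can locate the loss before growing more if you kept the leftovers. Extract the old filter and the post-sonication pellet separately in hot SDS with beads, and see which gives more protein. Intact clumps in the pellet under phase contrast also point to poor lysis. If neither holds much, count cells in the next culture before harvest, and pool several litres if biomass really is low.

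Leave DTT and TCEP out until after the BCA, because they interfere, and make the standards in your lysis buffer. Running a little on a Coomassie gel is a useful check on the number. The SDS must come out before mass spectrometry, and either SP3 or S-Trap handles that well.

Ask your facility how much they need, too. Many want only 10 to 50 µg, so you may already have enough for a pilot, although poor lysis could bias which proteins you see.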